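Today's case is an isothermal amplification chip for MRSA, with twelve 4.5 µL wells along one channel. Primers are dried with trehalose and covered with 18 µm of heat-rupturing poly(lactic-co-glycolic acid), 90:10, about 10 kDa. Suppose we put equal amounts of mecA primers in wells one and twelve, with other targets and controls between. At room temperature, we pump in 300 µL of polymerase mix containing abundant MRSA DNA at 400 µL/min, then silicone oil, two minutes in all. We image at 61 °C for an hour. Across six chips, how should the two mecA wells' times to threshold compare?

The detail that catches our eye is that well one sits beside flowing liquid for longer than well twelve, with nearly all of the 300 µL passing its entrance. If primers escaped through the wet coating, well one could lose some and amplify late, while downstream wells could pick them up and give false positives. For that to happen, though, the primers would have to cross the polymer before the oil isolates the wells.

We can compare the timescales. The mix goes through in 45 seconds, and the wells are sealed by two minutes. At room temperature this lactide-rich polymer is glassy, and although it takes up a little water, hydrolysis needs days to weeks to open it up, even at 10 kDa. Primers are large, highly charged molecules with essentially no way through 18 µm of intact film in that time. Release comes when we heat the chip, and by then each well is a closed compartment.

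Both wells therefore start with their full primer load. They also receive the same template concentration, since the mix is more than five times the combined well volume of 54 µL, and abundant DNA makes sampling differences negligible. They warm together and release their primers together. We expect both mecA wells to amplify with essentially the same time to threshold, showing ordinary scatter across the six chips and no consistent lag at either end.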